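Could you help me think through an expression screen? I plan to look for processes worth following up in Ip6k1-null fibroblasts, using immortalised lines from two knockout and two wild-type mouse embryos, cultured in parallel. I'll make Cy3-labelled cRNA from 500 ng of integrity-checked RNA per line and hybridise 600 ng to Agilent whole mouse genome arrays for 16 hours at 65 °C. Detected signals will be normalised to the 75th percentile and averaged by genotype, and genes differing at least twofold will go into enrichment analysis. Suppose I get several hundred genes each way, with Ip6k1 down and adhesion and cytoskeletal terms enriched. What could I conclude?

The first thing to size up is whether array noise could fill your lists. Your RNA input and hybridisation conditions are routine, and for well-detected probes the technical standard deviation is roughly 0.15 to 0.25 log2 units. With two lines per genotype, the difference between means has about that same uncertainty, so a twofold cutoff sits four to seven standard deviations out. Among roughly 20,000 detected probes, that gives a handful of false calls, with some extras near background. Noise would need to approach 0.5 log2 units across the array to yield many hundreds. Saturation of the brightest spots would mostly hide differences.

Variation between the lines is the larger concern, because embryo sex and independent immortalisation both leave stable expression differences. As a rough illustration, if 3,000 genes varied between lines with a standard deviation of 0.7 log2 units, about 15%, or 450, would pass your cutoff without any genotype effect. Adhesion and matrix genes vary together in fibroblasts, so enrichment does not automatically remove this. You can gauge it with the data you will have: check that both knockouts lie beyond both wild types for the genes driving each term, and compare your list with those from the two mixed-genotype pairings. A much stronger split by genotype would be encouraging. This limits attribution to Ip6k1, but it doesn't defeat a screen meant to choose follow-ups.

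You could conclude that these knockout lines differ in expression from these controls, and that adhesion and the cytoskeleton are reasonable processes to pursue. Reduced Ip6k1 supports sample identity, though it doesn't validate the other hits. Use detected genes as the enrichment background, confirm a few leading genes by RT-qPCR, and test spreading or migration with Ip6k1 re-expression. That rescue would show whether the differences come from losing the gene, which the arrays alone cannot establish.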